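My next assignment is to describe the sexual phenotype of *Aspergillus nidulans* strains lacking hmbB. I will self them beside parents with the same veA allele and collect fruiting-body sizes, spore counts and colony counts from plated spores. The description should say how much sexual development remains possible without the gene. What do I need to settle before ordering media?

My habit would be to tape ordinary plates, but that would make these mutants look less capable than they are. I would see only barren or undersized cleistothecia with few spores, and the same goes for ordinary plates without tape. The parents fruit either way, so I cannot rely on them to alert me.

I need depth and an unsealed lid together. That means 40–45 mL of complete medium per 9 cm dish, colonies with free edges, and darkness at 37 °C. I must then search the perimeter for the few normal-sized cleistothecia and keep their numbers apart from those of the miniatures.

I should still expect poor viability. I will try harvests at two to four weeks, without assuming that this is optimal, and plate thousands of counted spores. My records need volume, closure, age and position.

It is tempting to credit moderate oxygen restriction, but extra water and nutrients could also explain the benefit, so I will claim neither. I am ordering enough medium to put every strain on deep, unsealed plates.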